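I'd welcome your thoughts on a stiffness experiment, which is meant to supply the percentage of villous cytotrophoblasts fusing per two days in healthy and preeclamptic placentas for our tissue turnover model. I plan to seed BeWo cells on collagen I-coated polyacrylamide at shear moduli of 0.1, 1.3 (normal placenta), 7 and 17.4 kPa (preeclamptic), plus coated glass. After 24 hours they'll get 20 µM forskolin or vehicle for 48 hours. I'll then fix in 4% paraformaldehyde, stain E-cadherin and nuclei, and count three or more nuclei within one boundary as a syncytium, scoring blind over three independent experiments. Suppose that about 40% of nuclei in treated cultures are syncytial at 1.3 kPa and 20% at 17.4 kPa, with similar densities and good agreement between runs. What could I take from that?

The ingredient I would look at hardest is forskolin. Besides making fusion measurable, it sets its extent, by driving cAMP and the syncytin programme throughout the culture. Vehicle-treated BeWo typically show only a few percent fusion, so changing the dose or exposure could shift your percentages by more than the twofold stiffness effect. In a villus, only a subset of cytotrophoblasts is differentiating at any time, and these fuse into an existing syncytium. Your choriocarcinoma cells fuse sideways with each other while some keep dividing.

Collagen coupling could also differ between gels, and flatter cells can make E-cadherin boundaries easier to see. Either would need a large bias to create a twofold difference at similar densities, so these are secondary concerns. Whether normal trophoblasts share the stiffness response remains open, but even if they do, the absolute percentages would not transfer.

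You could conclude that the stiffer substrate roughly halves forskolin-induced BeWo fusion under these conditions. You could not enter 40% and 20% as two-day fusion rates for healthy and preeclamptic placentas, and the vehicle values would not supply those either. Calibrate the rates from tissue, using cytotrophoblast proliferation and nuclear counts across gestation or pulse-chase labelling of explants, and treat the twofold ratio only as a sensitivity scenario.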